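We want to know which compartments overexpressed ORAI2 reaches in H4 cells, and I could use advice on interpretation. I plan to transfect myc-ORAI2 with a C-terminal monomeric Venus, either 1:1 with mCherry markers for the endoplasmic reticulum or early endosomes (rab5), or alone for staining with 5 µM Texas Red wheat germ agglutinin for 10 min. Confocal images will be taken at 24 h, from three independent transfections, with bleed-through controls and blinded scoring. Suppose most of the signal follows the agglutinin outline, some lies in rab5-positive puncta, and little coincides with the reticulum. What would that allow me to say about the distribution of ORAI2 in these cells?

The first question is whether the agglutinin still marks the surface after ten minutes. At roughly 36 kDa, 5 µM is about 180 µg/mL, well above the usual few µg/mL, so label will not be limiting. Binding takes seconds to minutes, whereas warm, live cells internalise membrane at very roughly one to a few percent per minute. Some labelled vesicles may appear, but most stain should remain at the surface, as a continuous outline would confirm. The lectin cannot have produced the rab5-positive ORAI2 puncta, because those are imaged in separate, unstained cells.

The second question is whether overexpression distorts trafficking. Saturated export would leave ORAI2 in the reticulum, which is the opposite of the supposed result. Venus matures within tens of minutes, against 24 hours of expression, so only a small, newly made pool should be dark. Its cytosolic position also protects it from endosomal acidity. Extra rab5 can enlarge early endosomes and hold cargo there, which could inflate that share, but similar puncta in cells given ORAI2 alone would argue against a substantial effect.

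The third question is resolution. Confocal imaging resolves roughly 250 nm laterally and 700 nm axially, while cortical reticulum can lie within about 20 nm of the surface. However, a reticulum-resident protein should also light up the nuclear envelope and the cytoplasmic network. Little overlap with the reticulum marker makes that explanation unlikely, although a faint pool spread across this large membrane area could be underestimated.

The result would support saying that, at 24 hours, overexpressed myc-ORAI2-Venus in H4 cells lies predominantly at the plasma membrane, with a smaller pool in rab5-positive early endosomes and little detectable in the reticulum. The endosomal pool is consistent with internalisation from the surface. The statement applies to the tagged, overexpressed protein, and does not establish trafficking rates or the distribution of endogenous ORAI2.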